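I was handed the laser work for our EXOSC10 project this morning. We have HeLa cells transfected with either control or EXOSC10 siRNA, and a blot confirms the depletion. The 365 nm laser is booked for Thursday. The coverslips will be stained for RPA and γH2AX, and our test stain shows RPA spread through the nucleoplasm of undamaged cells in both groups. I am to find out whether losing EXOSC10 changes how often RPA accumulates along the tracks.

Seeing EXOSC10 and laser stripes together makes me wonder whether I need actinomycin D. When EXOSC10 itself is being imaged, its bright nucleolar pool makes stripes easy to miss and probably leaves little protein free to move. An hour at 40 nM preferentially inhibits RNA polymerase I and shifts it into the nucleoplasm.

However, the protein I am imaging is RPA. EXOSC10 is only the knockdown target, and the test stain puts RPA in the nucleoplasm already. There is no dominant nucleolar signal in my channel to get rid of. Adding the drug would put an intercalator into the DNA, stress the nucleoli and relocate EXOSC10 in my control cells, any of which could disturb the downstream response I want to measure. I will use the ordinary protocol.

1. On Wednesday evening I will give both groups 10 µM BrdU, so that they are equally sensitized overnight.
2. I will leave one coverslip from each group unirradiated to see the background RPA and γH2AX staining.
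3. On Thursday I will stripe the others in normal imaging medium at identical laser settings, alternating control and depleted samples.
4. I will fix each after the same interval, using our usual RPA time point, then co-stain and image with matched acquisition settings.
5. I will pick out tracks in the γH2AX channel first, so that I do not favour cells with obvious RPA. For 20–30 cells per preparation, I will divide the RPA-positive tracks by all γH2AX tracks and multiply by 100.
6. I will complete three independent experiments, confirming depletion each time, and compare the percentages between groups.

That comparison addresses what I was asked. All I need to do before Wednesday is check that we have enough BrdU and both antibodies.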